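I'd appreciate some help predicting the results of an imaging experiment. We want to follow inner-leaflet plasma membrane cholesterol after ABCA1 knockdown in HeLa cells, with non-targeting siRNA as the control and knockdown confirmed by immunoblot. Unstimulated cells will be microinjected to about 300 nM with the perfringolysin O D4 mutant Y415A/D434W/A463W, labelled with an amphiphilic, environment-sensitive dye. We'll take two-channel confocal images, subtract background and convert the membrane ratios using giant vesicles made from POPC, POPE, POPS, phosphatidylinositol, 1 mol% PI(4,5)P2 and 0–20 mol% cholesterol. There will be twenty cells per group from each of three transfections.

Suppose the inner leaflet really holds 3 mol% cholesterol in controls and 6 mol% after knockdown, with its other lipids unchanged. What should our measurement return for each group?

The conversion depends on the sensor seeing cholesterol similarly in cells and vesicles. Your standards reproduce the main inner-leaflet headgroups and charge, and this triple mutant responds at low cholesterol levels, so the high binding threshold of wild-type D4 should not apply.

One omission is diacylglycerol, which can displace cholesterol from phospholipids and increase D4 binding. To inflate your readings substantially, it would probably need to reach several mol%. Unstimulated plasma membranes hold roughly 1 mol% or less, and you have specified that other lipids stay unchanged. Any bias should therefore be small and in the same direction in both groups.

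The sensor could also perturb what it measures, but 300 nM in a cell of roughly 2 pL is about 400,000 molecules, against something like 100 million inner-leaflet cholesterol molecules. That is far too few to sequester a meaningful share, and isolated D4 does not form pores.

I would expect about 3 mol% in controls and about 6 mol% after ABCA1 knockdown, an approximately twofold increase, with some scatter between cells. Both values lie within your calibration range, although the raw fluorescence ratio need not itself double.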